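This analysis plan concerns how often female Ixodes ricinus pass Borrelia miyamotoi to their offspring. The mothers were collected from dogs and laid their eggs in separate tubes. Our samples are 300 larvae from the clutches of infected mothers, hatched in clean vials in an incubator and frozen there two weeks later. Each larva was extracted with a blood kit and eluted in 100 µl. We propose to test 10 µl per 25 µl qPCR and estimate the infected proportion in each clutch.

A hasty decision to cut the template to 2 µl, prompted by the mention of dogs, would miss lightly infected larvae and understate transmission. Small volumes are warranted when the extracted ticks were themselves removed from hosts. Such extracts, even from flat ticks, can make a target fail completely, and the working volume then needs validating by counting spike failures across dozens of them. Our larvae went from egg to freezer without attaching to anything. That concern does not apply, and we will keep 10 µl.

1. We will run each extract in duplicate, with extraction blanks, no-template controls and a standard dilution series on every plate.
2. We will include our usual positive control spiked into larval extract and compare it with the spike alone. Reports on inhibition in tick extracts differ between labs, and this routine control lets us check our own reagents.
3. We will accept a plate when its blanks are negative and its positive controls fall within the assay's established range. Otherwise we will repeat it.
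4. We will call a larva positive when both wells amplify within the established cutoff. Discordant pairs will be repeated once and called positive if either new well amplifies.
5. We will report the sampling limit. With N copies in an eluate of volume V and a total tested volume v, the detection probability is at best 1 − exp(−Nv/V). For 20 copies in 100 µl, two 10 µl wells receive at least one copy about 98% of the time, against 55% for two 2 µl wells.
6. We will divide positive larvae by tested larvae within each clutch and give an exact 95% binomial interval. For the overall estimate, we will treat the clutch as the sampling unit, because siblings are not independent.

Negatives from accepted plates will stand without retesting at a smaller volume.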